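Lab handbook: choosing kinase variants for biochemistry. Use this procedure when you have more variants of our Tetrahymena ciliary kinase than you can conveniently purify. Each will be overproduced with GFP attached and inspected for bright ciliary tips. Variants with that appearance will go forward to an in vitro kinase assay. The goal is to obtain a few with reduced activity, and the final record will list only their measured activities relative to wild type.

An overproduced mutant can accumulate somewhere with one fluorescent tag and fail to do so with another, even when the wild type is unaffected. A claim about its destination therefore calls for retagging both proteins. Here the images only choose what gets assayed, and the result stands whether or not untagged protein reaches the tips. One tag is enough.

1. Induce and image the variants alongside the wild-type GFP fusion, so that all are judged under the same conditions.
2. Shortlist those with bright tips. This pattern recurs when the kinase's activity is low, which makes it a useful hint.
3. Purify the shortlisted proteins and the wild type in parallel, so that handling is comparable.
4. Measure phosphorylation with a no-enzyme blank, and normalize to the amount of kinase. Otherwise a poor yield could resemble a weak enzyme.
5. Leave unassayed variants unclassified, because appearance alone does not establish activity.
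6. Keep the variants whose assays confirm reduced activity, and proceed without building a second set of fusions.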